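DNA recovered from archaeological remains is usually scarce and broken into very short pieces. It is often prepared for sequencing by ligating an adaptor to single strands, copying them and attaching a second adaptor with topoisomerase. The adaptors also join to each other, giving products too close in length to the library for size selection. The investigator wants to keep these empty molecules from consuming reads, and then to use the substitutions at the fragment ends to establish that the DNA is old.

Use a first adaptor with dSpacer, a stable abasic analogue, near its 5′ end, and omit digestion. This suppresses dimers and preserves C-to-T damage at both ends. The obvious alternative, cleaving a uracil-containing adaptor with uracil-DNA glycosylase and APE 1, also attacks the sample. Even after copying, it can abolish the 3′ signal while 5′ damage, yield and mapping appear normal. Because dSpacer is less effective at very low input, test a blank and a dilution series. The damage evidence is sparse, so verify your protocol by plotting both ends from digested and undigested aliquots.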